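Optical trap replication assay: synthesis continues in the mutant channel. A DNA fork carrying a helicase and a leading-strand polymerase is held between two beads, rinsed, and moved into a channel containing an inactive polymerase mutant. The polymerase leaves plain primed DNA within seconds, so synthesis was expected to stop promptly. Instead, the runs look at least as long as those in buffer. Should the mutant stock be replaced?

Keep the stock for now. A helicase can retain an otherwise short-lived polymerase for minutes, and dead polymerase may stabilize that helicase without evicting the resident. Compare uninterrupted runs in buffer, active enzyme and equally concentrated dead enzyme that also lacks exonuclease activity. Shorter runs with dead than active enzyme suggest exchange, whereas equal lengthening suggests stabilization. Check whether the mutant prolongs unwinding by helicase alone. Finally, add saturating mutant to a bulk reaction. Normal growth ending near the unchallenged single-molecule total length shows that it competes, probably after the resident leaves.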